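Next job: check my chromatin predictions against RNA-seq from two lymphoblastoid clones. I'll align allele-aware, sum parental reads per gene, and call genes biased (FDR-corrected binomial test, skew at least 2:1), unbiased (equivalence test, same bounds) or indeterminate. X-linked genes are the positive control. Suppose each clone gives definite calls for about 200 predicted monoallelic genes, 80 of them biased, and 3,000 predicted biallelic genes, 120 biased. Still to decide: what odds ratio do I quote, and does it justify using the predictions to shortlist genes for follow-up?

The obvious reading is strong enrichment. Among definite calls, 80 of 200 predicted monoallelic genes are biased (40%), against 120 of 3,000 predicted biallelic genes (4%). The odds ratio is (80/120)/(120/2,880), which is 16, with a rough 95% interval of 11 to 22. The ratio of proportions is 10, so I shouldn't describe this as sixteen times as likely.

What could undo it is read depth, since the predicted monoallelic genes may be more weakly expressed. Sparse counts produce apparent skew, but the corrected binomial test guards against calling that bias, and the equivalence test stops poorly covered genes from being counted as unbiased. Both kinds of ambiguous gene end up as indeterminate.

Some selection remains, because extreme skew can be called with roughly ten reads, whereas equivalence needs a few dozen. That could inflate the biased fraction in a weakly expressed group. To create the whole effect, though, it would have to distort the odds sixteenfold. At the background rate, 80 biased genes would come with about 1,900 unbiased ones, and all but 120 of those would have to be too shallow to call while their biased counterparts remained callable. That is implausible for such a narrow window of depth. Allele-aware alignment deals with the main mapping artefact, and the X-linked genes will check clonality and detection of true skew.

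The straightforward reading holds. I'll quote an odds ratio of about 16 among genes with definite calls, separately for each clone because they largely share the same genes. That justifies shortlisting: about two in five callable shortlisted genes are biased in a given clone, compared with about one in sixteen overall, and the shortlist captures 40% of the genes called biased.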